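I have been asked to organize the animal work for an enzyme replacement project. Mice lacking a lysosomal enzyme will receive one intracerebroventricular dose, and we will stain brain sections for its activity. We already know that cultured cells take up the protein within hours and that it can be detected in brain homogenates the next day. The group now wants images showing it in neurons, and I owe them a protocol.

My instinct is to collect the next morning, but neither result measures accumulation inside neurons, and neither does rapid cerebrospinal fluid turnover. With β-galactosidase, staining stays mainly around vessels through the first day and takes about two days to appear in hippocampal neurons. An early harvest could make successful delivery look like failure, so collection time is my biggest decision.

First, I will put the main group at 48 hours.

Second, any additional group goes at 72 to 96 hours, an extrapolation to cover slower arrival. First-day animals are worthwhile only if we care about route or onset.

Third, I will estimate what waiting costs. The fraction of internalized activity left after time t is 2^(−t/H), where H is the intracellular half-life. Taking about nine days, the figure for β-galactosidase in fibroblasts, I would keep roughly 85% after two days and nearly three quarters after four. Neurons may differ, but with a long-lived enzyme, waiting probably costs little.

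Fourth, I will score neuronal layers, including CA3, separately from vessels. Wild-type sections will show the expected neuronal pattern, and untreated knockouts will show background.

Fifth, if vessels stain and neurons do not, I will collect later before changing the dose or declaring that uptake failed.

Sixth, I will save tissue for a Western blot. Lysosomal cleavage leaves mature β-galactosidase about 20 kDa smaller than its precursor, and I will check what shift applies to our protein. Mostly mature enzyme would support lysosomal arrival, although a homogenate cannot tell me in which cells.

The timing evidence is thin and qualitative, covering one enzyme, dose and region. The peak and duration are unknown, and a more sensitive method might detect uptake sooner. If our enzyme is anything other than β-galactosidase, or we change species or route, I will start with a pilot spanning several days.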